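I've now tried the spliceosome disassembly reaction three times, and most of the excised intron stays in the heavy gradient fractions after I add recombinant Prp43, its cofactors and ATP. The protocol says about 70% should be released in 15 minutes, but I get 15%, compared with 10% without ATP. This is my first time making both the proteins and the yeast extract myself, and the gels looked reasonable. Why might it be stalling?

My best bet is poorly active Prp43 or Ntr1, since a clean gel says little about activity. The likely causes, in order, are:

1. The helicase isn't being activated. Measure ATPase activity with RNA, with and without Ntr1, which should stimulate it strongly. If it doesn't, repurify with a gel filtration step, preferably coexpressing Ntr1 and Ntr2, and freeze single-use aliquots.

2. The spliceosomes are stalled earlier. Prp43 needs Prp22 to release the mRNA first, so check your heavy fractions on a denaturing gel. Retained mRNA suggests adding Prp22, while lariat intermediate mistaken for excised intron calls for Prp16 and the second-step factors. If you stalled them with mutant Prp43, it may be blocking access, so use less.

3. ATP or free magnesium is limiting. Try fresh, neutralised ATP at 2 mM with magnesium in slight excess, and watch the salt carried in with the proteins.

The quickest way to separate these is to borrow working proteins and test them on your complexes alongside your own. Rescue implicates your proteins, while failure of both points to the complexes or buffer, so try a proven extract next. Include a 45 minute sample with threefold more protein to reveal weak activity.

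Check the gradient pellet too. Intron there suggests aggregation, which fresh, more dilute complexes should reduce.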